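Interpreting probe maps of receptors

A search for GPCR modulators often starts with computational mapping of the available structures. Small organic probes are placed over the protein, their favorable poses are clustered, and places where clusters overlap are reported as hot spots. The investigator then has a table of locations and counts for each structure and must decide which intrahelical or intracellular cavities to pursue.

These cavities share a finite set of probe clusters with the orthosteric pocket and lipid-binding sites. That probably helps explain why an allosteric pocket can bind potent ligands while its main hot spot holds merely 7 to 13 clusters. FTMap's soluble-protein criterion of 16 therefore rejects many real sites.

Relative standing is the better guide. Map the isolated seven-helix domain, with side chains completed, using FTMap and FTSite. Retain whatever either program ranks first, second or third in any structure. Also retain a pocket that reaches those ranks once its adjacent hot spots, within roughly 5 Å in one cavity, are summed, although this practice is only lightly tested. Identify orthosteric and lipid sites by overlaying bound molecules. Let counts set priorities, but adopt no replacement cutoff.

Confirm on related receptors that retained hot spots lie within 5 Å of known modulators, and admit lower ranks if necessary. Retention does not prove druggability. Structures solved without a modulator may reveal fewer sites, and the membrane interface cannot be assessed reliably.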